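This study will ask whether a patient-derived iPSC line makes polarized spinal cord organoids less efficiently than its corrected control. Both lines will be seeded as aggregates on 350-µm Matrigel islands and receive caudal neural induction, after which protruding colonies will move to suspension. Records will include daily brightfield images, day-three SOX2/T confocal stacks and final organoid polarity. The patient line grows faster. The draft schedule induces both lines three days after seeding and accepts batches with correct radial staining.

**Starting condition.** Induction will be timed by coverage, defined as cell-covered area divided by island area. On a fixed schedule, the faster line could fill its islands and form mostly domes, mimicking a disease defect. Both lines will start at matched coverage, with most islands at least half covered and matrix still exposed. Full wells will be reseeded more lightly.

**Calibration.** Because support for this window is largely qualitative and mainly from one line, each line will first be assessed for day-three protrusion frequency and height at roughly 50%, 70%, 90% and full coverage.

**Culture.** Colonies will receive 10 µM SB431542 and 3 µM CHIR99021, renewed daily for three days. Protruding colonies will be detached without enzymes and kept individually in low-attachment wells with 20 ng/mL bFGF for six days.

**Outcomes.** Staining alone will not qualify a batch, since domes usually pattern correctly too. For each independent differentiation, we will report side-view protrusions per island and polarized organoids per transferred colony. Domes will be tallied separately, without assuming that they cannot form organoids.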